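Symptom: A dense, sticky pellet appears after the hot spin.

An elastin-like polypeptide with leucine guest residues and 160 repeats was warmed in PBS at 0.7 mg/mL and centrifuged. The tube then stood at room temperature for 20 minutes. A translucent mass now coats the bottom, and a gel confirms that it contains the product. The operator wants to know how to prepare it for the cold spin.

Such pellets form because ELP chains separate from water above their transition temperature and pack together during centrifugation. Aggregates that survive cooling, and need sonication on ice, are a concern for short leucine chains of around 20 repeats, especially above roughly 0.4 mg/mL. This chain has 160 repeats, a length that redissolves readily. Add ice-cold buffer, mix gently until the pellet disappears, and run the cold spin as usual. Findings vary among laboratories, so confirm on your routine gel that the product is in the supernatant.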